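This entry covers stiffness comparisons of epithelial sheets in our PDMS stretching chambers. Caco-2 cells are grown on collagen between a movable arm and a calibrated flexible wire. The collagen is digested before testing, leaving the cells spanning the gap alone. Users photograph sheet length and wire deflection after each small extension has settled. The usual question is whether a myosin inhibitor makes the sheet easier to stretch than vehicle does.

1. Identify what bears the load, because this decides the readout. When cells sit on a PDMS membrane, the polymer can hide their stiffness, and recoil time against a cell-free baseline may reveal damage that static stretch misses. Reports on that approach are mixed, so membrane users should check it by stripping a chip. Here nothing supports the sheet across the gap, so use the standard static analysis.
2. Multiply wire deflection by the wire's spring constant. This gives the force on the tissue directly, since all of it passes through the cells.
3. Calculate strain as the change in length divided by resting length. Use settled images so that transient viscous forces do not inflate the result.
4. Fit force against strain over the linear range. The slope measures sheet stiffness, and a free intercept allows for resting tension.
5. Compare each sheet's slope before and after dosing, because sheets differ in width. Exclude torn sheets, and report softening when the decrease exceeds the change and scatter in vehicle controls.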